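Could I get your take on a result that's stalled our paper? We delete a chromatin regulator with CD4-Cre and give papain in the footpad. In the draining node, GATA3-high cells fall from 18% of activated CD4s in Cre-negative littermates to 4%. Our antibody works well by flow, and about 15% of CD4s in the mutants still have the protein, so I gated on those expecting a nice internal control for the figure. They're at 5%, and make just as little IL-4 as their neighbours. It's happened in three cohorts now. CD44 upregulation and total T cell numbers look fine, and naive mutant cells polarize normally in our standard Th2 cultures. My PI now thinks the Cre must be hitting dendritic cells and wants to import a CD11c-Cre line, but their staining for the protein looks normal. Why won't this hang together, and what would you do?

It hangs together if your escapers are short of a signal from their neighbours. Developing Th2 cells make IL-4, which drives GATA3 and more IL-4, so when 85% can't contribute, the intact 15% can fail too. The deleted cells may therefore still need the regulator intrinsically. Standard Th2 cultures supply IL-4 and usually IL-2, which could bypass that need.

I'd hold off on CD11c-Cre, given the normal dendritic cell staining. T cells could still be failing to license dendritic cells, for example through CD40L, but that line wouldn't test it.

The decisive experiment is mixed chimeras. Give irradiated CD45.1 hosts 50:50 CD45.2 mutant and CD45.1/2 wild-type marrow, making nearly 60% of CD4s intact, with matching Cre-negative mixes. Wait at least eight weeks before papain. Compare GATA3 and IL-4 between donors with a paired test, excluding host cells and gating escapers separately.

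Mutants that fail beside responding wild-type cells have an intrinsic defect. If both respond normally, it was probably environmental. If both fail, the question stays open, so drop to roughly 15:85 mutant to wild type. For a faster test of the environment alone, transfer wild-type OT-II cells into mutants and littermates and give papain plus OVA.

Meanwhile, sort and genotype your escapers in case they've lost an allele or the antibody sees leftover or nonfunctional protein. IL-4 shortage is likely but unproven, so culture naive cells without added cytokines, separately and mixed, measure early IL-2 and IL-4, and add each back. Staining pSTAT5 and pSTAT6 in immediately fixed day 2 to 3 nodes will help choose which to try as an in vivo rescue. Keep the escaper plot, and show it beside the littermates and chimeras.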